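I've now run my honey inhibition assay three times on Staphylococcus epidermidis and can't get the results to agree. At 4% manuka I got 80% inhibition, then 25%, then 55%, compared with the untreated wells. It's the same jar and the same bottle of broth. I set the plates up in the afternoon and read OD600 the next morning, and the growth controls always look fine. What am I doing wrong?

Probably just relying on one morning reading. Below its MIC, manuka mainly lengthens the lag phase, so treated wells may still be climbing after the controls have plateaued. An hour or two then changes the percentage a lot, especially on the steep part of the dose-response curve. I'd tighten these up, in order:

- Record 24-hour growth curves and report the delay, relative to untreated wells, in reaching 10% of the untreated maximum OD. Failing that, read at a fixed time, say 20 hours.
- Standardise the inoculum to about 5 × 10^5 CFU/mL from a fresh culture, and check it by plating.
- Stir the jar and weigh out a fresh stock each time, as honey pipettes badly.
- Check for clumps or biofilm, which distort S. epidermidis readings, and subtract honey-only blanks.

Next time, run 0, 2, 3, 4, 5, 6, 8, 12 and 16% in triplicate, avoiding edge wells, and compare delays and MICs across three days. MIC agreement within a step is fine.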